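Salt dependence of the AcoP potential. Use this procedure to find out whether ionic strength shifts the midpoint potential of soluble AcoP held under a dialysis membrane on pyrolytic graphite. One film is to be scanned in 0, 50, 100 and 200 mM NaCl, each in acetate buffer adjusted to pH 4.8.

The wave arises from direct electron exchange between AcoP and graphite. It largely disappears at pH 3.5 or below, even though dissolved AcoP stays folded. Every buffer here is at pH 4.8, where this pairing works, so acid loss does not affect the design.

1. Cycle until the wave is steady, so that settling isn't mistaken for a salt effect.
2. Equilibrate in each buffer before scanning, because salt must cross the membrane.
3. Average the two peak potentials to obtain each midpoint, and use one film throughout as planned.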